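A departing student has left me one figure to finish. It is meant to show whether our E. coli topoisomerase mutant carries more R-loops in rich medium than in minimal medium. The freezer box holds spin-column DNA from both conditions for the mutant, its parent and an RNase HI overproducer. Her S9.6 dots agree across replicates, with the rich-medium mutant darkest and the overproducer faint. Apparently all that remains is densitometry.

Before measuring anything, I need to know what is in those dots. The column kit's RNase A can leave double-stranded RNA behind, and S9.6 recognizes it. Its abundance can track the mutation and decline with extra RNase HI, so neither replication nor rescue identifies hybrids. Broken rRNA is a proposed source, though that is unproven.

My plan is to divide every preparation into matched 300 ng reactions in RNase III buffer. Reaction A receives about 2 units of RNase III. Reaction B receives the same plus RNase H. Both spend three hours at 37°C, followed by phenol/chloroform and ethanol precipitation. Half of each goes on a shared membrane, beside a mock digest that will reveal how much the RNA contributed.

The figure will show A minus B for each strain in each medium, since their backgrounds may all differ. A clearly visible B calls for more enzyme or time. Her conclusion may well hold, because real hybrids can sit beneath the contamination.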